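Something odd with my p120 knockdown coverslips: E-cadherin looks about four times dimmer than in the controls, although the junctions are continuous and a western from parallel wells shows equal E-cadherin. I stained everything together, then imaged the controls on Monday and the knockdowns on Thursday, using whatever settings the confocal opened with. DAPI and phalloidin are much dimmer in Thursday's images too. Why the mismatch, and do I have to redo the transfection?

The different confocal settings are almost certainly responsible, and I wouldn't redo the transfection. DAPI and phalloidin dropped too, and your western shows equal E-cadherin. Many confocals open with the previous user's laser power, gain and pinhole, so compare the metadata from Monday and Thursday.

Reimage both sets in one session once the lasers have warmed up. Set up on the brightest control, just below saturation, then keep the objective, laser power, gain, offset, pinhole, zoom, scan speed and bit depth identical. Choose fields by DAPI or phalloidin, take matching z-stacks and compare background-subtracted junctional intensity. Don't rescale the old images to DAPI, because each channel has its own settings.

If the knockdowns are still dim in every channel, check for dried mountant, dirty glass or an upside-down coverslip, and stain spares if needed. If only E-cadherin stays dim, it may really have redistributed, so compare junctional with cytoplasmic signal.

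Keep the slides dark at 4 °C meanwhile. It is also worth probing your lysates for p120 if you haven't, since a strong knockdown usually lowers total E-cadherin.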